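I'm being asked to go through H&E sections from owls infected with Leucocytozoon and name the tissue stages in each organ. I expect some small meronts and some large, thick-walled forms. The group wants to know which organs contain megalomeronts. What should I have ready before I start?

I'll need spare sections, because a vessel full of apparent meronts can masquerade as a megalomeront, its wall resembling a capsule. So far that's known just for lSTAL5, in very few tawny owls. Whenever the central body is missing, I'll stain for smooth muscle actin, look for a lining, blood or branches, and search more levels. A central body in one enlarged cell means megalomeront. Without one, an actin-positive wall plus vascular features means an intravascular cluster consistent with meronts. Anything else, I'll leave unstaged.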